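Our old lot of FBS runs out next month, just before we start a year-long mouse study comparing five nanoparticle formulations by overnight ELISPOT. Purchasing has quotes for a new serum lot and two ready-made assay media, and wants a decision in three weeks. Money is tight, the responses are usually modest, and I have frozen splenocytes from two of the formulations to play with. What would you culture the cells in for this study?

I'd try base RPMI first: 2 mM glutamine, 0.1 mM nonessential amino acids, pyruvate and pen-strep, with no serum or albumin. It's cheap and can support splenocyte recall for up to 24 hours, but check that it preserves your modest responses. FBS lots can raise background or suppress responses. Even serum-free ELISPOT media can contain proteins that occasionally stimulate cells primed by one immunogen, so clean wells with two formulations won't clear the other three.

Ask for samples of all three quoted products now, and run them against base RPMI and the old FBS. Split each thaw across the five media, ideally using three mice per formulation and including a weak responder. Plate triplicates of vehicle, irrelevant peptide and matching peptide at about 400,000 live cells per well, with peptide at your usual concentration or titrated from 1 to 20 µg/mL. Include ConA with fewer cells and a cell-free well for each medium. Check whether the media need glutamine added, and wash and rest the cells for an hour or two in their test medium before counting. If cells are short, pool within each formulation.

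Choose on low background together with preserved peptide-specific spots, since the highest raw count can simply reflect nonspecific activation. Repeat the best two on a second thaw in week two. If you can spare a fresh spleen, include it, because frozen cells may not predict the background from fresh ones. If base RPMI ties, use it. If a ready-made medium wins, compare it with base RPMI on the first mice from all five formulations before relying on it, and freeze spare cells.

The new FBS, at 10% in RPMI with your usual supplements, is the better buy if the serum-free options lose weak responses, or if it matches a winning ready-made medium and costs clearly less per plate. Heat-inactivate it as you did the old lot. You can save by doing the early washes in plain RPMI.

Whichever wins, reserve one lot for the whole year with about 20% extra, check its expiry, and ask about staggered delivery. Start the study in it rather than switching partway. Freeze aliquots of one responding splenocyte pool to run on every assay day, so you can tell assay drift from differences between formulations.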